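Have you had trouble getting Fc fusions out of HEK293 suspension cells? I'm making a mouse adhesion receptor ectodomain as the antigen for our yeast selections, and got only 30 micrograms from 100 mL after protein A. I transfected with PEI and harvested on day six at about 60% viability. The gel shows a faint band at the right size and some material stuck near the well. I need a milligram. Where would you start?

I have no bench experience of my own, but I would suspect misfolding and aggregation first, given the material near the well. At 0.3 mg/L you would need over three liters, so troubleshoot before scaling.

Run an anti-Fc Western of cells, supernatant, flow-through and eluate, reduced and nonreduced. Signal trapped in cells, or aggregates that resolve on reduction, would favor revising domain boundaries and removing unpaired cysteines. Signal in the flow-through means poor capture, so try protein G, especially with mouse IgG1 Fc. Little signal anywhere calls for checking transfection with GFP and changing the signal peptide.

Test in 30 mL cultures, shift to 32°C the day after transfection, and harvest above 75% viability. Neutralize eluates immediately and polish by size exclusion. If yields stay low, try Expi293 or a smaller domain.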